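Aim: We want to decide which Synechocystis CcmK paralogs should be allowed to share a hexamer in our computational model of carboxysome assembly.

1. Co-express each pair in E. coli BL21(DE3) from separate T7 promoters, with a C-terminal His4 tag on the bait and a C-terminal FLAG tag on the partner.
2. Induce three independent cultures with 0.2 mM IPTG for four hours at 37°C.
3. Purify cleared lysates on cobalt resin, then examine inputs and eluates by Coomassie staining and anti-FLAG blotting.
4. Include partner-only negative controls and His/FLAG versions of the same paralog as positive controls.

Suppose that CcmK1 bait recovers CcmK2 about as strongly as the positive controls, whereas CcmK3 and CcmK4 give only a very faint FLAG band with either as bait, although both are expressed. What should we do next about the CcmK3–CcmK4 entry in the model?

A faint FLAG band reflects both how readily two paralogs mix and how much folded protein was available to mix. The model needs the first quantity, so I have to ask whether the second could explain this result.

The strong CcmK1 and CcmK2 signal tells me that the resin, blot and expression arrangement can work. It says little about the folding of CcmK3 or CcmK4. Nor does it tell me how those two tolerate their tags. What stayed the same when bait and partner were exchanged? Every subunit still carried a peptide on its C terminus. If an extension there destabilizes either protein or hinders their packing together, both directions would be faint for the same artificial reason. Even a good same-paralog control would not show that a mixed ring tolerates it. I cannot tell whether this is happening, but the model concerns untagged proteins, and I have tried only one placement.

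I would leave the entry unresolved, without scoring the pair as forbidden or rare, and repeat the co-expression with all four combinations of N-terminal and C-terminal tags. CcmK4 would be the bait, since the more divergent CcmK3 seems likelier to need help folding. I would check each eluate for intact, abundant bait, so that poor folding or degradation is not mistaken for incompatibility. If moving a tag gives a clear FLAG band above the partner-only control, I would confirm mixed hexamers by native mass spectrometry and then allow the pair.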